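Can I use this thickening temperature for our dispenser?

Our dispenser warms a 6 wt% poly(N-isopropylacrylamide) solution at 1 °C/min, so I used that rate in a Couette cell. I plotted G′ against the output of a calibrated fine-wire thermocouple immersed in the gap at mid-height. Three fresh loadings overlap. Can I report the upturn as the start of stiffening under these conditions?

Your temperature axis comes from a fine wire in the measured liquid, which follows that liquid almost immediately. Ramps can read low when a sensor, perhaps buried in the bob, trails the sample. Evidence for that varies by lab, and users of such sensors should check with slower ramps. Your measurement already avoids that delay, so go ahead. Intersect the baseline and rising tangents of G′, average the three loadings, and report the onset of stiffening at 1 °C/min, stating where the thermocouple sat.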